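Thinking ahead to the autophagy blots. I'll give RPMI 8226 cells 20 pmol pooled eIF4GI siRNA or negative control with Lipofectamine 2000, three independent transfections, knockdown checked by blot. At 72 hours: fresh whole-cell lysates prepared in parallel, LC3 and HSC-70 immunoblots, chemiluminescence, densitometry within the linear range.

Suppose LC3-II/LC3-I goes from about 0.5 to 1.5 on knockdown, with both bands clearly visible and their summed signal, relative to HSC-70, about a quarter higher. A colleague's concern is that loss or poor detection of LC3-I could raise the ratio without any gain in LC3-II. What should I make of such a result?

Let's put your colleague's concern into numbers. If the control's summed signal is 1, a ratio of 0.5 gives 0.67 for LC3-I and 0.33 for LC3-II. After knockdown, a total of 1.25 at a ratio of 1.5 gives 0.50 and 0.75. For LC3-I loss alone to triple the ratio, that band would have to drop to 0.22, and the sum would fall to about 0.56. We see the sum rise instead.

Now we follow the molecule through harvest. LC3-I is soluble and relatively labile during storage and freeze-thawing, but here it goes into fresh lysates prepared in parallel, along with membrane-bound LC3-II. The two forms may transfer and bind antibody differently, so their sum is not a true measure of total LC3. That bias applies to both lanes, however, and cancels when we compare LC3-II with itself. Both cultures have also experienced the same lipid reagent and handling.

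Back in the living cell, LC3 is lipidated, sits on an autophagosome, and is then either recycled or degraded in a lysosome. We would catch more of it in the lipidated state if it entered that state faster or left more slowly. Either could produce a change of this size, which limits what we can say about flux.

We should read the result as a real gain in LC3-II, about 2.25-fold relative to HSC-70, with LC3-I down by about a quarter. Loss or poor detection of LC3-I cannot explain it. Report LC3-II/HSC-70 directly, and if you want to claim increased autophagic flux, compare both siRNAs with and without bafilomycin A1 for the last few hours.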